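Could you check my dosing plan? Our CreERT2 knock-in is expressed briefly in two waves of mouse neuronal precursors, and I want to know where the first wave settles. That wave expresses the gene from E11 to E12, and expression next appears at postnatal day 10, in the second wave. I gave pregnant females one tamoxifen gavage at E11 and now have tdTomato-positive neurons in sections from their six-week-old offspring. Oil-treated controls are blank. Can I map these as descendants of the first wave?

Labelled neurons like these arise when a precursor contains CreERT2 while tamoxifen is active, recombines the reporter, and passes it to its descendants. Activity starts within hours of gavage and lasts a day or more. That causes trouble when cohorts express the driver only hours apart, particularly if the later one expresses it more strongly, because an early dose can then label the later cohort best.

Your second wave begins more than two weeks after the dose. The drug will be long gone, however strong the driver is by then, so go ahead with the usual reading.

Take evenly spaced sections, register them to an atlas, and count labelled cell bodies in each region. Use the same imaging settings throughout, summarise by animal, and include several litters. Process the oil controls alongside them to document the lack of drug-independent recombination.

Report the labelled neurons as first-wave descendants. Since a single dose rarely recombines every precursor, treat their number as a minimum for that wave's contribution.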